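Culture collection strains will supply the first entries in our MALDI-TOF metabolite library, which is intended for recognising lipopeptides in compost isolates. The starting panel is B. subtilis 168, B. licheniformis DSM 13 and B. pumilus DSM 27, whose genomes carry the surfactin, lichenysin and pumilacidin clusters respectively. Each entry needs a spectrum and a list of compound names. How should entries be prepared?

1. Add a chemically proven producer of each compound to the panel, because none of these three shows its species' signature lipopeptide. Strain 168 has a defective Sfp activating enzyme. If the other two leave their clusters unexpressed, that would account for their spectra.
2. Grow each strain beside its matching producer at 30°C in tryptic soy medium, sampling at 24 and 72 hours. The producer demonstrates that the procedure works.
3. Store separate surface extract and supernatant spectra from every flask. Surfactin and lichenysin appear in both, but a supernatant library would largely miss pumilacidin.
4. Attach a compound name only after fragmenting that strain's own peak, since a wrong label passes to every later match. Watch for bacillibactin, common in supernatants at m/z 883.4, 905.4 and 921.4.
5. Verify the species of negative strains by protein fingerprinting, so that authentic cultures are kept.
6. File the three collection strains with only their observed compounds, noting the conditions of each non-detection, and take the lipopeptide reference spectra from the producers.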